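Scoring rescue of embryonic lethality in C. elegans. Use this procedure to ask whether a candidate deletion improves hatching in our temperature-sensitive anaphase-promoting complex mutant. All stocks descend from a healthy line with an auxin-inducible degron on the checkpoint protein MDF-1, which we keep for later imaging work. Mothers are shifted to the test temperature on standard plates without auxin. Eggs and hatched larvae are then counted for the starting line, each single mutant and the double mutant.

1. Blot stage-matched tagged and untagged embryos with an antibody against MDF-1 itself. Degrons can lower abundance even without auxin or TIR1. Tenfold losses are possible, although many tags are harmless.
2. Count hatching for all four genotypes with and without the tag. A shortage that healthy worms tolerate may rescue a mutant, so sharing the tag does not cancel its effect.
3. Subtract the temperature-sensitive mutant's hatching fraction from the double mutant's within each background. Credit the deletion if rescue persists untagged. If the tag alone rescues, call it a suppressor, and if both changes are needed, report a joint effect.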